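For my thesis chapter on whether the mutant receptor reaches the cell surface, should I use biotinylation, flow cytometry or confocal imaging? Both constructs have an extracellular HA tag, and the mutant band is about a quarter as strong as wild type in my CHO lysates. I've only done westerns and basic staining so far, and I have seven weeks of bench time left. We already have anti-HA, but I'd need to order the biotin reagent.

Use flow cytometry. It builds on staining you already know, uses your anti-HA and should give three independent repeats within a month. Measure both surface and total receptor, because a mutant expressed at a quarter of the level could give a quarter of the surface signal while trafficking normally.

Detach cells with EDTA, since trypsin can clip the receptor, and split each sample. Stain one half live on ice for 45 minutes, followed by a fluorescent secondary and a viability dye. Fix and permeabilise the other half before staining for total HA. Titrate the antibody from about 1:100 to 1:1,000, and include untransfected cells. Report the ratio of background-subtracted surface to total signal, relative to wild type.

If you transfect transiently, add a little GFP plasmid to gate on transfected cells. Also include wild type with less DNA, topped up with empty vector, to compare at matched expression.

Book cytometer training this week, and use spare time for confocal images with an ER marker to show where any retained mutant sits. If you can't get on a cytometer, quantify the same surface and total staining on coverslips. I'd skip biotinylation, as your faint band would make it slow to optimise.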